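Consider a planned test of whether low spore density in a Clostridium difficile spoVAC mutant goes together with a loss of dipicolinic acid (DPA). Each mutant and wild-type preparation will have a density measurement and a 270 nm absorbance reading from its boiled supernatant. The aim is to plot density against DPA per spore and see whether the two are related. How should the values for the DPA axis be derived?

Derive them from terbium fluorescence of boiled and unboiled aliquots from each preparation. Boiled A270 equals DPA absorbance plus background, and nearly DPA-free spoVAC spores can give a large background even unheated. Plotting that sum could hide the relationship or reverse it.

Unboiled A270 estimates each preparation's background, so boiled minus unboiled removes the shared part. Terbium eliminates the false signal, so assay those same supernatants with and without it, exciting at 270 nm and reading at 545 nm. Calibrate with DPA standards, divide by spore count, and plot density against those values.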